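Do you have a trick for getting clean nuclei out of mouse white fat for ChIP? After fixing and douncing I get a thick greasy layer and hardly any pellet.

The trick is to remove the fat early and break the cells thoroughly, because intact fixed adipocytes float and carry their nuclei into the greasy layer.

1. Mince about 0.5 g finely and fix in 1% formaldehyde for 10 minutes at room temperature. Longer fixation makes lysis harder. Quench with 125 mM glycine for 5 minutes.
2. Wash twice in PBS, keeping the floating tissue.
3. Swell for 15 minutes on ice in 5 to 10 ml of 10 mM HEPES pH 7.9, 10 mM KCl, 1.5 mM magnesium chloride and 0.5% NP-40 with protease inhibitors.
4. Dounce with about 10 loose and 20 tight strokes, then pass through a 100 µm strainer.
5. Spin at 1,000 g for 10 minutes at 4°C in a swinging bucket. Lift off the fat with a spatula before aspirating.
6. Move the pellet to a fresh tube with a clean tip, since grease clings to the walls, and wash twice.

Check both fractions with DAPI. White fat has few nuclei per gram, so a tiny pellet may be fine, and about a million nuclei will do for a histone mark. If many remain in the fat, dounce it again in fresh buffer. If yield stays poor, pool pads, isolate nuclei unfixed and crosslink afterwards, though this suits histones better than transiently bound factors.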